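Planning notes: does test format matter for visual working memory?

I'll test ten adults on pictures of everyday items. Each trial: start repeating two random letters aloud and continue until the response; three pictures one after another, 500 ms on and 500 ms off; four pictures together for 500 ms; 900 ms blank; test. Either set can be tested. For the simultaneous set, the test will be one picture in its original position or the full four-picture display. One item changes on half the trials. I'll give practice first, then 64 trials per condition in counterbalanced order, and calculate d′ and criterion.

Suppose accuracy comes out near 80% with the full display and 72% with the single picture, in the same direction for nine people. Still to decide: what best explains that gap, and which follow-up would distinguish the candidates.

Pictures seen together are stored partly in relation to their neighbours. A full display restores those retrieval cues, whereas a single picture removes them. Format can also shift willingness to report a change.

Could naming contribute? Repeating letters occupies rehearsal, and 500 ms is too short to name four pictures. Study conditions are also identical across formats, so an occasional name should help both about equally. It is an unlikely source of the gap.

With unbiased responding, 80% and 72% correspond to d′ values of roughly 1.7 and 1.2. Bias alone would require a large single-picture criterion, roughly 0.9 from neutral, which my calculations will reveal. Otherwise, with nine of ten people agreeing, the best explanation is that context aids retrieval.

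For the follow-up, I'll cue the target and show it alone, among its original neighbours, or among those neighbours rearranged. A d′ advantage confined to the intact display would indicate memory for the arrangement. Equal benefits from both full displays would indicate that having the neighbours present is enough.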